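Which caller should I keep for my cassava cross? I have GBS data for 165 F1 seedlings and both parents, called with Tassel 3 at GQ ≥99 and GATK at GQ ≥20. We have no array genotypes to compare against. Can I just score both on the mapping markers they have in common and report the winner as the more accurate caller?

You could report a tie while Tassel carries perhaps thirty times more spurious SNPs, because its extra heterozygotes fall at monomorphic sites that you excluded. That ratio is thinly supported, so check yours.

Classify every well-called site by its heterozygote fraction (Ho) and minor allele frequency (MAF), and tally errors separately:

- For Ho <0.2, count all minor-allele carriers.
- For Ho 0.2–0.8 with MAF ≤0.37, count minor homozygotes and inconsistent parents.
- For Ho 0.2–0.8 with higher MAF, count homozygous parents.
- For Ho >0.8, count homozygous seedlings and heterozygous parents.

Vary GQ, comparing callers at equal call totals in the middle two classes.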